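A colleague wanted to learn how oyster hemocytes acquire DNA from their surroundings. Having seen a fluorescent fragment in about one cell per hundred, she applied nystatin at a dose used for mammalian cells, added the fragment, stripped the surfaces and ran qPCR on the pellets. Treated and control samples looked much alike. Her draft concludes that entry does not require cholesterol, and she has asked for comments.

The conclusion is premature. Nystatin could have blocked every competent hemocyte while making another 1% of cells leaky. At equal DNA loads, qPCR would look unchanged, even after stripping. Doses do not transfer reliably between cell types.

She should titrate with an impermeant dye present alongside the fragment. The newly leaky fraction, multiplied by relative DNA brightness and divided by the competent fraction, must be well below the decrease sought. Because this safeguard is untested, she should also examine the cells microscopically and confirm with an independent inhibitor.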